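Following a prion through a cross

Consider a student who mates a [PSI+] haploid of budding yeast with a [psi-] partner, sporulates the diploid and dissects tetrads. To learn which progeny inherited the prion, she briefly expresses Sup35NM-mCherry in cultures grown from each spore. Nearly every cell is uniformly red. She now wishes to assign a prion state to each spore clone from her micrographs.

Such images arise from the combined light of every fluorescent molecule in the cell. Intact Sup35NM fusions can join existing aggregates and form foci, whereas a fluorophore severed from its prion domain remains dispersed. The mCherry fusion appears to yield many such fragments, although this mechanism is unproven. Whatever the cause, it usually makes [PSI+] cells look uniform, so these micrographs cannot establish prion loss.

The student should rescore with Sup35NM-GFP or Sup35NM-TagRFP-T. The latter is also degraded, but its fragments are apparently dark. She induces the progeny beside known [PSI+] and [psi-][pin-] strains bearing the same construct, using 50 µM copper sulfate for the minimum time that produces clear foci in the positive. Only when that control succeeds does an absence of foci carry meaning.

She then compares the proportion of cells with foci in each clone with both controls, setting aside rings and rods as signs of new aggregation. Finally, she verifies her assignments by testing for SDS-resistant Sup35 on a semi-denaturing agarose gel.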